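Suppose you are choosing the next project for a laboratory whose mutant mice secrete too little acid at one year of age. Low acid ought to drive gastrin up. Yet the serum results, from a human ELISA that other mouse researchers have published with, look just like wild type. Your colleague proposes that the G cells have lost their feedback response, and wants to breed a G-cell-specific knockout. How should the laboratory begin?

Begin by asking whether that kit has ever reported high gastrin in a mouse in your hands. A year of breeding depends on it. Human ELISAs, published ones included, can overlook real mouse hypergastrinaemia, and normal gastrin alongside poor acid secretion already calls for a second assay. We have little evidence on how often kits fail, so we check.

Take several mice whose gastrin must be high. Sustained, strong proton pump inhibition will do, provided you confirm acid suppression. Collect their serum and that of untreated animals, with equal ages, equal fasting and cold handling. Run spikes, and dilute the high sera into the normal range. Remember, though, that human spikes and straight dilution lines cannot establish that you are measuring mouse hormone.

Now average the natural logs in each group, subtract normal from high, and exponentiate, doing the same to the Welch limits. Is the expected rise clearly there? If it has vanished or shrunk badly, the original result tells you nothing. Switch to a mouse-validated radioimmunoassay, and let that answer decide whether you breed.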